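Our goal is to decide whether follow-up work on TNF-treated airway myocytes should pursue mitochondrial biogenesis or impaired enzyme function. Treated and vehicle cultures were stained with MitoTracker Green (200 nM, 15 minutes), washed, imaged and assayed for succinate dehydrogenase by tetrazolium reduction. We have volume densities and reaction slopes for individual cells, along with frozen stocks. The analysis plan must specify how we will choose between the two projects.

The cells met MitoTracker Green before their enzyme activity was read. That exposure can suppress succinate dehydrogenase rates, even with thorough washing and an artificial electron carrier. Staining both arms alike does not guarantee that the error cancels, because they may not lose the same fraction. The existing slopes will therefore not decide the project.

1. We will thaw cells and assay stained and unstained sister dishes in each arm. Evidence for the inhibition is sparse, and there is no established factor to apply.
2. Further dishes will receive matrix-targeted GFP for 24 hours, followed by 48 hours without serum. This label appears to spare activity, which we will verify against unlabelled controls using 20–30 cells per group.
3. For each GFP cell, we will measure volume density, obtain the blank-subtracted formazan rate and divide rate by density. Earlier volumes will be omitted, because GFP reads higher than dye and mixing them could mimic biogenesis.

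Greater density with preserved activity per mitochondrial volume will favour the biogenesis project. Reduced activity per mitochondrial volume will favour the enzyme project.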